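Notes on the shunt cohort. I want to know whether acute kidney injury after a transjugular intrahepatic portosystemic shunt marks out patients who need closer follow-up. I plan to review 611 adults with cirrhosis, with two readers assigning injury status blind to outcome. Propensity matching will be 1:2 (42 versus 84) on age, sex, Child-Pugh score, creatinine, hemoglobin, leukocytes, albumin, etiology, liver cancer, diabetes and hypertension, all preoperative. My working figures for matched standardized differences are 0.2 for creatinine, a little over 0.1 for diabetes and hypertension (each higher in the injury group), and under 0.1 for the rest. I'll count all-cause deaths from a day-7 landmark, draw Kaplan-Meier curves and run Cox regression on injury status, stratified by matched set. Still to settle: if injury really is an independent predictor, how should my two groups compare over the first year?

If this study gave you a convincing but wrong answer, I would first suspect that the injury group was already sicker. Your creatinine imbalance points that way, and stratifying by matched set won't remove it. However, if mortality rises roughly 1.3 to 1.5 times per standard deviation of creatinine, a difference of 0.2 inflates the hazard ratio by only 5 to 8%. Diabetes and hypertension might add a few percent. That could matter for a ratio of 1.2, but it would not manufacture a doubling. Adding creatinine in a sensitivity model is enough to check.

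The step your balance table can't see is the procedure itself, since an emergency shunt for bleeding could cause both injury and death. That would weaken a causal claim, but injury would still identify patients needing attention, which is your question.

Timing could also mislead if injury were assigned after follow-up began. Your landmark handles this, provided status is settled by day 7 and everyone analysed is alive then.

If injury is an independent predictor, expect the injury group's survival curve to fall below the matched group's, probably separating most in the first few months and remaining lower at one year, with a hazard ratio above 1. Purely as an illustration, a ratio of 2 with 80% survival in controls implies about 64% in the injury group. With 42 exposed patients the interval will be wide, but a clear separation would support closer follow-up after day 7.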